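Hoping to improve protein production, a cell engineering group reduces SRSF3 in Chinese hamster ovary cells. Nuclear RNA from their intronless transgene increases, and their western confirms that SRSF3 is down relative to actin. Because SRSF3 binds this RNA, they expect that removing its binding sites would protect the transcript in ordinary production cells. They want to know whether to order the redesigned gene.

**1. Why might the redesign fail?**

The knockdown may have weakened nuclear decay generally. In HeLa cells, it also depletes NEXT, an exosome adaptor, so even bound RNAs can accumulate indirectly. Editing binding sites would not reproduce that effect.

**2. What should they check first?**

Hamster cells may behave differently, so they should add the NEXT proteins RBM7, ZCCHC8 and MTR4, plus RRP40, to their western and compare against diluted control lysate.

**3. What if those proteins have dropped?**

Machinery loss could then explain the increase. They should treat the redesign as an experiment and measure its decay with SRSF3 present.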